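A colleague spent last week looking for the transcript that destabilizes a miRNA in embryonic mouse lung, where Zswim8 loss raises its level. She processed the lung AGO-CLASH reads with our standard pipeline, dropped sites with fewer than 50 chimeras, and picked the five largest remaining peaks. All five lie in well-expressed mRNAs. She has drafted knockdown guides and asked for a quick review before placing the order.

The order should wait, because the cutoff may have discarded the trigger. Large peaks arise from plentiful transcripts that bind and ligate well, and neither peak size nor expression reveals the extensive 3′ pairing that usually provokes decay.

She should restore the sparse sites, add about 10 upstream nucleotides to every peak, and model the duplexes. A candidate must lie in a UTR or noncoding RNA and match the seed perfectly. It must have no more than seven mismatches in a row after the seed, and at least six pairs in a row among the miRNA's last 13 nucleotides. Vertebrate phyloP must be positive over both paired stretches. She should then sort on hybridization energy computed for just the miRNA's 3′ region, starting with the most negative.

This has not worked equally well in every lab, so she should see whether it recovers established triggers. Her best three sites can then go to knockdown and confirmatory site deletion, in cells that express them and degrade the miRNA through ZSWIM8.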